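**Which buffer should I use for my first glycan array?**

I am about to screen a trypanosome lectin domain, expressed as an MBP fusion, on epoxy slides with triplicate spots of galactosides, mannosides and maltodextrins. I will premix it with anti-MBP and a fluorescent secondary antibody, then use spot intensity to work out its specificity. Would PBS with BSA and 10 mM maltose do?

**Best answer:** Use 10 mM maltotriose in place of the maltose, and include competitor in your washes. With maltose, MBP itself still lights up maltotriose and longer maltodextrins, so your lectin would seem to bind them. Maltotriose removes those signals, and a trypanosome lectin domain is known to keep binding galactose- and mannose-containing glycans in its presence.

Also run MBP alone at the same molarity with the same antibodies. Its maltodextrin spots should show without maltotriose and disappear with it. Accept a glycan only when all three fusion spots are positive and the blocked control is negative.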